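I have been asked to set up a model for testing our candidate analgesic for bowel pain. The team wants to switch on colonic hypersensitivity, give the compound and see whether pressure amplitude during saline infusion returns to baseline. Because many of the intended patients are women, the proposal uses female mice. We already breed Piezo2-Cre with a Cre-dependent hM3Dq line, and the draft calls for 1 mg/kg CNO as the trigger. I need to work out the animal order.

I cannot use those females. With hM3Dq throughout the Piezo2 lineage, that dose can kill them. Even a little above 0.01 mg/kg can cause labored breathing, and intrathecal dosing does too, so I must limit where the receptor is made.

I will order Piezo2-Cre mice of both sexes without the hM3Dq allele. I will dilute about 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry into 20 µL of saline and inject four sites in the colonic muscle, along 1 cm about 3 cm from the anus. After two months, I will record a baseline, give 2 mg/kg CNO intraperitoneally, watch breathing and record within one to two hours. Histology should show mCherry in the T13–L2 and L6 ganglia but not in L4.

The team also needs to hear that females may develop no hypersensitivity for our compound to reverse. The evidence is thin, so I will pilot the trigger alone, with males as positive controls, and test the sex-by-treatment interaction. If well-labeled females stay flat, I will propose another pain model instead of more CNO.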